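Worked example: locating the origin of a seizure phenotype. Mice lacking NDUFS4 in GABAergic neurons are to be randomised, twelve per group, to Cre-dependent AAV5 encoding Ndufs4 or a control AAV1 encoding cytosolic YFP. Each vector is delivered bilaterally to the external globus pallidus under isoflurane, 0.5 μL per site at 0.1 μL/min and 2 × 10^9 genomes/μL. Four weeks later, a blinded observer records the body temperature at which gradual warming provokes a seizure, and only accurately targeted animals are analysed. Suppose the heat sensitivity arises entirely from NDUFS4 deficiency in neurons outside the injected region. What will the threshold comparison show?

I am measuring the temperature at which the whole brain tips into a seizure, so I need to ask whether anything could separate the groups when pallidal NDUFS4 is irrelevant.

The vectors differ in capsid and in whether their product enters mitochondria. To mimic rescue, AAV5 would have to protect independently of NDUFS4, or AAV1-YFP would have to worsen seizures appreciably. At 10^9 genomes per site, a moderate dose, with matched surgery and four weeks of recovery, neither seems likely. Matching serotypes would be tidier, but I see no reason to predict a shift from the mismatch.

I also consider whether the rescue vector could reach the responsible neurons through spread or axonal uptake. A slow 0.5 μL injection should act mostly locally, and misplaced injections are excluded. Scattered expression elsewhere is unlikely to correct enough of the causal population to move the threshold.

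I therefore expect both groups to seize at about the same abnormally low body temperature, even with successful restoration of pallidal NDUFS4. The neurons responsible for the heat sensitivity remain deficient in both.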